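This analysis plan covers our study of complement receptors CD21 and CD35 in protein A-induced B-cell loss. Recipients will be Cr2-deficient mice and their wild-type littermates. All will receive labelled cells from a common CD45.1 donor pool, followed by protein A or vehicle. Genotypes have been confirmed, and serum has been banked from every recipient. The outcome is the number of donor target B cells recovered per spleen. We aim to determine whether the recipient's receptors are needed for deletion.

The primary comparison will be between genotypes supplemented with identical IgG. Protein A must complex with host antibody, which Cr2 deficiency may alter, so an unsupplemented comparison cannot separate receptor function from complex quality. Adjusting for total IgG would miss subclass differences large enough to explain an entire gap.

Half of each genotype and treatment group will receive 1 mg of polyclonal human IgG from one batch, intraperitoneally, 24 hours before transfer. Challenge will follow transfer by four hours, with harvest 72 hours later. We will measure total IgG and subclasses in banked serum and confirm IgG at harvest.

Depletion is defined as 1 − (treated target recovery / mean vehicle recovery) within each genotype and IgG condition. Both genotype gaps will carry confidence intervals, and vehicle groups will reveal any effect of IgG alone.

Persistence after supplementation will support a direct receptor role, pending acute blockade in wild-types. Closure will be reported as no requirement under these conditions. Because supplementation could mask a partial role, closure will prompt a repeat at a submaximal dose.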